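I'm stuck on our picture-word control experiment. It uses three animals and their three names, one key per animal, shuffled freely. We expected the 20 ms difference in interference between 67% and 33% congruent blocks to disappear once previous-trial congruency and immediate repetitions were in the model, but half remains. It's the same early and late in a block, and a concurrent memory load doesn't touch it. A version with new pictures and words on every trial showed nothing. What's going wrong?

Probably nothing is wrong with the data, but your model misses each word's last appearance, often several trials back. A word retrieves the response made then, which speeds people up if it's needed again. At 67% congruent, it matches on two thirds of congruent trials but one sixth of incongruent ones. At 33%, both are one third. That enlarges interference in the 67% blocks without any change in control, needs no practice and can't operate when words never recur. The load result fits, though it's weaker evidence.

Two other things could contribute. People may learn which key each word usually predicts, or attentional settings tied to particular items. Evidence that retrieval explains the whole effect is mixed, so check it first:

1. Before exclusions, find each word's last appearance within the block and code whether it required the same response as now. Drop first appearances and trials with an error on the current trial, previous trial or last appearance. Fit the same trials with and without this term. The unadjusted interaction should shrink by about half the matching benefit. If it vanishes, with a tight confidence interval, recent retrieval is enough to explain it. If some remains, these lists can't separate contingency learning from control.

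2. To test for control, rebuild with four animals in two pairs, keeping each pair's words with its own pictures. Make one pair 87.5% or 12.5% congruent, and keep the other at 50% and equally frequent in both block types. Blocks of 64 biased and 32 balanced trials then give 75% or 25% overall.

3. Prevent immediate repetitions when generating the lists, though this won't stop retrieval from earlier trials. Counterbalance block order and which pair is biased.

4. Test the balanced pair separately. An effect there supports block-wide control, while one confined to the biased pair points to retrieval or item-level learning. Aim for about 100 balanced trials per cell, and simulate the sample size for a 10 ms effect from your current variance.

If only the biased pair shows it, even after adjusting for response match, try several photographs per animal and test on new ones, with word-response frequencies matched, to look for item-specific control. Also check the confidence interval from your new-items version, since a 10 ms effect is easy to miss.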